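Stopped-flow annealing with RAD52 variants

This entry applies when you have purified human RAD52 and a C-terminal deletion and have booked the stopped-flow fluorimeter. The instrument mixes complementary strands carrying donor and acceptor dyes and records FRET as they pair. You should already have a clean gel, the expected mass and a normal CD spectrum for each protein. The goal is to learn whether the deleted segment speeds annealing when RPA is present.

1. Run each protein on Resource S in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Your earlier checks miss mixtures of open and closed rings. Closed rings hold ssDNA about ten times less tightly and get no boost from RPA, so a deletion that favors closure can look slow despite having normal open rings.

2. Identify peaks from electron microscopy class averages. Open rings elute first, but deletions change charge. Experience differs among labs, so check whether you have both forms at all.

3. Separate mixtures by holding the salt at the first peak for five column volumes before resuming. Gel-filter the pools individually, since sizing alone separates them unreliably.

4. Load matching forms, ideally open, at equal ring concentrations. Matching the form matters most. Count ten subunits per open ring and eleven per closed ring.

5. Record traces with and without RPA, using magnesium and roughly 70-nucleotide strands, because 40-mers miss the stimulation. Titrate RAD52, because excess inhibits.

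6. Interpret only matched traces. Restored speed implicates ring opening, while continued slowness warrants a direct binding test.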